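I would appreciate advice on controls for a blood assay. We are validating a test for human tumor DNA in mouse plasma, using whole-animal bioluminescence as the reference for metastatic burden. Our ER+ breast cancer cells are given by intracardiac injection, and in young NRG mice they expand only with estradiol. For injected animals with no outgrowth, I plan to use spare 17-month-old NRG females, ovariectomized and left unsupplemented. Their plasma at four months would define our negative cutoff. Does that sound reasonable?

Those mice could turn out to be strongly positive. At that age, a host may sustain ER+ metastases in the brain and elsewhere without supplementation, and ovariectomy is no guarantee against it. A need for estradiol established in young animals does not automatically carry over. Tumor DNA from unnoticed disease would inflate your cutoff and make the assay miss real cases.

Set the cutoff with age-matched mice that never received cells. If you also need injected animals with little outgrowth, use young ovariectomized mice without estradiol and verify each one, as some may still develop brain lesions.

Handle any injected old mice as a tumor-bearing group. Give them humane endpoints for widespread disease and scan them regularly from the start, with separate head and body regions. Look for signal climbing above that of an uninjected mouse, then check excised organs and brain sections before labeling any plasma sample.

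This behavior is known mainly from FGFR1-amplified cells in NSG mice. A small pilot will tell you how far it applies to your cells and strain.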